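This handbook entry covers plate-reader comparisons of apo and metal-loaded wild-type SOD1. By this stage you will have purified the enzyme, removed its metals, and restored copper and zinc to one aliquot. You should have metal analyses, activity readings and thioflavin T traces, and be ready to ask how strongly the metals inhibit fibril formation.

A quick reading could report complete protection by metals when copper has also irreversibly oxidized cysteines.

1. Include never-stripped enzyme and measure its metals, because it bypasses reloading but may be underfilled.
2. Compare all preparations by maleimide-PEG gel shift, because metal and activity assays miss thiol loss.
3. Shake them with Teflon beads at 37 °C, pH 7, in 0.1 M TCEP, where never-stripped enzyme should aggregate.
4. Strip the reloaded aliquot and repeat, to test reversibility.
5. Credit binding only if thiols remain and aggregation resumes. Otherwise, use never-stripped versus apo-protein, which avoids the ambiguity.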